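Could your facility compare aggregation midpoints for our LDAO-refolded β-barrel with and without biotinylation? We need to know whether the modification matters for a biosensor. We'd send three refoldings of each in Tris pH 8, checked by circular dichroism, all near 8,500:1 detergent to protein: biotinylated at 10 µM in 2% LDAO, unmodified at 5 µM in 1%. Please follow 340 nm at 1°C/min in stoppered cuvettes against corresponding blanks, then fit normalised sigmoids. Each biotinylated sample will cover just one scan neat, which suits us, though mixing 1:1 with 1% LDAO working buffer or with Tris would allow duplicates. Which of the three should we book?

At about 229 g/mol, 1% LDAO is roughly 44 mM, so both preparations are indeed near 8,500:1. Run neat, the biotinylated protein is at 10 µM in 2%. Mixed with working buffer it becomes 5 µM in 1.5%, or about 13,000:1. Mixed with Tris it becomes 5 µM in 1%, with the ratio unchanged.

Matching detergent to protein is a sensible rule for folding and conformational stability, where what counts is the micellar environment available to each barrel. A scan at 340 nm, though, follows scattering from aggregates, whose growth depends on molecules meeting during a timed ramp. Twice the protein can bring turbidity on earlier, while twice the detergent can alter micelle interactions and how unfolded chains stay soluble. I have no reason to expect those effects to cancel. Blanks remove the detergent's own signal, and normalising removes amplitude, but neither corrects a shift along the temperature axis. Neat scans could therefore create or conceal an apparent effect of biotin.

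Working buffer feels like the safe diluent because membrane proteins are usually kept fairly close to the critical micelle concentration, where plain buffer risks precipitation. Here it would match the protein concentration but leave 50% more detergent than in the unmodified samples, so the comparison would still be confounded.

Does that usual danger apply to Tris? LDAO forms micelles at around 1–2 mM, and the diluted sample would remain at least twenty times above that. The unmodified barrel already sits in exactly those conditions, and using the same Tris buffer preserves pH and ionic strength. The two proteins were refolded at different concentrations, but at the same ratio and with circular dichroism checks, and LDAO exchanges quickly, so I see little reason to expect a lasting difference. Halving the signal only brings it to the level already accepted for the unmodified protein.

Book the 1:1 dilution with detergent-free Tris at pH 8. It puts both proteins at 5 µM in 1% LDAO and provides duplicate scans of each biotinylated refolding as well.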